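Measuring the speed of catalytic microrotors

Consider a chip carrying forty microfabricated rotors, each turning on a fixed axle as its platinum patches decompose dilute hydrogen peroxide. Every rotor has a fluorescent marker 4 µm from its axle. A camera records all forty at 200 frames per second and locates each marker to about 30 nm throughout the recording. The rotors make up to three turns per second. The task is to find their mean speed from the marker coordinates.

Before averaging rotation rates, ask whether the visibility of an orbit decides which rotors get measured. With tiny probes on molecular motors, the orbit can be comparable to the positional noise. Many rotors then appear as blobs, choosing clear circles can favor slow ones, and false center crossings make angle tracking miss turns. Such data call for selection and measurement by directional power spectra.

On this chip, every marker sits more than a hundred times the localization error from its axle. Each turning rotor therefore draws a clear circle, none is excluded for its appearance, and noise cannot carry a marker across the center. Motion between frames is also under six degrees, so unwrapping is unambiguous.

Conventional angle analysis is appropriate. Fit a circle to each track, calculate the angle about its center in every frame, and unwrap the result. Divide the total change in radians by 2π times the recording duration to obtain turns per second. Report the mean and spread across the forty rotors, noting any that stood still.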